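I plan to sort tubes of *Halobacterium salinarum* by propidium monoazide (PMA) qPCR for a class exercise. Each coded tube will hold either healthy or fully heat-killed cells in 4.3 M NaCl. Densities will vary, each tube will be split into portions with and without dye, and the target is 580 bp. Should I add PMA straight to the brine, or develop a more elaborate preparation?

Unequal density is the obvious worry, but comparing each tube with its own undyed portion cancels it.

More relevant is that your dye must get through a covering, and a reagent held outside makes its target seem missing. Insect glands can look free of lipid simply because their walls exclude the stain. In *Halobacterium*, the protein S-layer probably impedes PMA, and salt weakens it, so roughly 3% of killed cells appear alive. Measuring rare survivors therefore takes EDTA in 2 M NaCl with 15% sucrose, plus a long target.

Your tubes, though, are all or nothing. Healthy cells will shift by about zero cycles and killed ones by about five, and that background cannot make you confuse them. Add 50 µM PMA directly, leave ten minutes in darkness, illuminate, and sort the tubes by their shifts.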